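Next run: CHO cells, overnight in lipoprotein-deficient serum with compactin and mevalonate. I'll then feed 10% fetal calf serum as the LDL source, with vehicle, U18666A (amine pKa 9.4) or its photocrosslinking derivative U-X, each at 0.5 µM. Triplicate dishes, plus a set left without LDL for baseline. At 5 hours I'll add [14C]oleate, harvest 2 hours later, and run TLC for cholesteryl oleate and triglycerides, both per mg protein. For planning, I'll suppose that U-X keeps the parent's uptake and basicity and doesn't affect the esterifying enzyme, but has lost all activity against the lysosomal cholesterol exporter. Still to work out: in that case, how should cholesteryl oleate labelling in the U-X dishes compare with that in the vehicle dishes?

After overnight sterol depletion, with compactin suppressing synthesis, the rise in cholesteryl oleate depends on LDL cholesterol being released in lysosomes, exported and delivered to the esterifying enzyme in the ER. U18666A blocks export, so its dishes should fall towards the no-LDL baseline.

U-X would still accumulate in lysosomes as a weak base. Could that alone raise their pH enough to slow LDL breakdown? That generally takes tens of micromolar of a lipophilic amine such as chloroquine, or millimolar ammonium chloride. At 0.5 µM, with serum binding some of it and the proton pump replacing the protons it takes up, U-X should disturb acidification very little over these seven hours. The parent works at this dose because it binds the exporter, and that is the activity I am supposing U-X has lost.

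LDL uptake, hydrolysis, export and esterification should therefore proceed normally, with triglyceride labelling similar across the serum-fed groups. Cholesteryl oleate labelling per mg protein should be about the same with U-X as with vehicle, and well above both the U18666A and no-LDL dishes.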